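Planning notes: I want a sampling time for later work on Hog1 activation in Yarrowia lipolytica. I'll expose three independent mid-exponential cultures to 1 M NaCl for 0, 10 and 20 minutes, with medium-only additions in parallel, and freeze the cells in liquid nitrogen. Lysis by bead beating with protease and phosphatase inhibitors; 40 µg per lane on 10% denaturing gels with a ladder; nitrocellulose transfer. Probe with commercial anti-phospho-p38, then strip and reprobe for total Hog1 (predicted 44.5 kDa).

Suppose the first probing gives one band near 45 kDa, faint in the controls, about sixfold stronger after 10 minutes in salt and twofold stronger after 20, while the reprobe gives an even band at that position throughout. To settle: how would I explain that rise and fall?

Anti-phospho-p38 recognises the doubly phosphorylated Thr-Gly-Tyr motif in the kinase activation loop. Hog1 is the fungal counterpart of p38 and conserves this region, so the first probing reports activation, while the reprobe reports how much Hog1 is present.

Could an antibody against a mammalian kinase be detecting another yeast protein? That protein would have to carry a similar phosphorylated epitope, run at the same position as Hog1 and respond to salt within minutes. The other main yeast MAP kinases carry Thr-Glu-Tyr, and there is only one band, at the predicted size and matching the total Hog1 band. I can reasonably read it as phosphorylated Hog1.

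The even reprobe means that the rise and fall reflect phosphorylation of a steady pool of protein, and the faint medium-only controls show that handling did not cause it. Salt draws water out of the cells and activates the HOG cascade, in which Pbs2 phosphorylates Hog1, giving the sixfold rise. As the cells begin to accumulate compatible solutes and recover volume, upstream signalling probably eases, and phosphatases return Hog1 towards its resting state. This would explain the drop to twofold by 20 minutes even though the salt remains.

This is transient Hog1 activation followed by feedback and adaptation. I will sample at 10 minutes, the strongest of the times tested, although the exact peak may lie somewhat to either side.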